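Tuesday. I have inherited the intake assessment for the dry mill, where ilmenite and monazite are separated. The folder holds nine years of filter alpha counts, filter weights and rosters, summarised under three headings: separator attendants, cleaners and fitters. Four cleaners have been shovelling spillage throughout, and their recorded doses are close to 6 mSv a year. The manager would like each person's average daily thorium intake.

A quick answer would give those four cleaners identical intakes, possibly all several times too low. I need evidence of what actually entered their bodies.

I will arrange repeated 24-hour urine collections for ICP-MS, since one sample is uncertain by a factor of about 1.6, with unexposed staff providing dietary background. First I must confirm that the predicted excess is detectable. Then I will run the current ICRP model for 1 Bq/day over nine years, with Type S absorption, nose breathing and our measured particle size. Net excretion divided by predicted excretion gives Bq/day. Slower dissolution would make that an underestimate, so I will vary the assumptions and request lung counts if burdens could reach 10–30 Bq.

Meanwhile, is our sampler validated for dust this coarse? I will find out, and use the filter weights to correct alpha self-absorption. Shovelling warrants 1.7 m³/h. I will use arithmetic means, review any group whose geometric standard deviation reaches 2.5, and sample each cleaner repeatedly.

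Whether these repairs close such gaps is untested, so I will compare both nine-year estimates and reassess anyone whose results keep disagreeing.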